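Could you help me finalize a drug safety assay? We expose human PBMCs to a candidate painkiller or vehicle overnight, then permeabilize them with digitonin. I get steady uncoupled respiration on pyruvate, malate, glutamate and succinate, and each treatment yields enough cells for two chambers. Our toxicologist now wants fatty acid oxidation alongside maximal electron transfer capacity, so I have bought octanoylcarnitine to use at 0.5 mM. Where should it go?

Most people would inject it onto the uncoupled plateau. In PBMCs, that can reduce flux, leaving an underestimate that you might blame on your drug. The effect is poorly quantified, so check it against a solvent injection.

Keep your present run, free of octanoylcarnitine, for electron transfer capacity, and subtract antimycin-resistant consumption. Use your second chamber without uncoupler. Establish a baseline with ADP and 0.1 mM malate, then give octanoylcarnitine followed by cytochrome c. Report the rise above that baseline as fatty acid oxidation, and compare treatments separately for each endpoint.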